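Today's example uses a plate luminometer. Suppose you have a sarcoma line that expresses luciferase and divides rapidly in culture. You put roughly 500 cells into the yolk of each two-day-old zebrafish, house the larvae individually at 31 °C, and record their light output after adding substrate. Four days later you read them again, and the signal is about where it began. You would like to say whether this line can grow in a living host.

You may be tempted to say no. But I can draw a flat line through those two readings, and I can also draw a hill. Mouse B16 melanoma in yolk can roughly double, then lose much of its burden at 5 to 6 days post-fertilization. Other cells never expand in yolk, yet do well a short distance away. Swapping a microscope for a luminometer changes none of that biology.

Experience differs from lab to lab, so you must find out what your line does. First, confirm that light is proportional to injected cell number, with substrate dose and timing held constant. Next, split one suspension between yolk and perivitelline injections at the same temperature. Read every larva daily, and plot its percentage of starting signal against both age and time since injection.

Do you see a hill? Then fix its peak day for your main experiment, and report peak over start for net growth and final over peak for persistence. Otherwise, report final over start. Whatever you conclude, name the injection site in that sentence.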